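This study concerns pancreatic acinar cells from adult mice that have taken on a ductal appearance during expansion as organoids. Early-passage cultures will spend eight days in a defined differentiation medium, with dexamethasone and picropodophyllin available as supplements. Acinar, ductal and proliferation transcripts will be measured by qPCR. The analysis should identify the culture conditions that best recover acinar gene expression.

The natural first choice is to supplement throughout and count falling Krt19 and Mki67 as success. That misleads, because those markers fall even while prolonged treatment blunts enzyme induction. Both supplements launch redifferentiation, then impede its later stage.

We will therefore give dexamethasone (10 µM) and picropodophyllin (0.2 µM) at the day 0 and day 2 feeds only, with complete changes to medium lacking both on days 4 and 6. Controls will receive neither drug or both continuously. Conditions will be ranked by day 8 Amylase and Cpa1 expression and its rise since day 4.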